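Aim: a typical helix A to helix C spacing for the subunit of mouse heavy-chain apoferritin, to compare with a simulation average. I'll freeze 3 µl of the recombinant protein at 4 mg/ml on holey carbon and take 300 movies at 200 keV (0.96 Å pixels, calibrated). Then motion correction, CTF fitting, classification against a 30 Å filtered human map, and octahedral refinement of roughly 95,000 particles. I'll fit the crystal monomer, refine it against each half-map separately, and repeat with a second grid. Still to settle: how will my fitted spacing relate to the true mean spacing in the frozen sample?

Octahedral refinement averages all 24 subunits, so I should consider whether imposing it could distort the spacing. That would require the symmetry to be wrong for the particle, or the subunits to occupy such different conformations that the fit followed one and missed the others. Recombinant heavy-chain apoferritin has 24 identical chains in an octahedral shell, and helices A and C both belong to the tightly packed four-helix bundle. Small fluctuations will broaden their density around the mean positions without appreciably moving it. Averaging does erase differences between individual subunits, but the mean is the quantity I want.

About 95,000 particles supply roughly 2.3 million subunit copies, which should give a map at around 2 to 3 Å. A helix axis is defined by many residues, so it can be located far more precisely than that resolution. The reference, filtered to 30 Å, contains no helical detail to impose. A residual pixel calibration error of 0.5 to 1% would contribute roughly 0.05 to 0.1 Å to a spacing on the order of 10 Å. The half-map fits and second grid will show the repeatability, although they share that scale error.

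My fitted spacing should closely match the true mean in the frozen sample, to roughly 0.1 to 0.2 Å, and I can compare it with the simulation average using the same residues and helix-axis definition.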